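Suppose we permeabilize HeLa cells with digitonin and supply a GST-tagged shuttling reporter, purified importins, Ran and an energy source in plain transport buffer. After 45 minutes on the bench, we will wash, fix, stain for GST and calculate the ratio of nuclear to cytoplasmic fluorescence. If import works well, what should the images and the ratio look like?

Start with what the antibody sees, which is any GST left after washing, however it got there. The nuclear signal N includes imported cargo. The cytoplasmic signal is S + B, where S is the reading without cargo and B is cargo-dependent background, probably reporter sticking to cytoplasmic remnants.

The measured ratio is therefore N/(S + B). More import raises N but does nothing to remove B, so expect that even well-loaded nuclei may sit in stained cytoplasm and give a disappointing ratio.

It follows that we need to lower B while preserving N. Including 0.01% Triton X-100 in the transport mix does this, slightly better by eye than 1% BSA, although some background may remain. Banning detergent to protect the envelope overlooks the dose: 0.25% admits antibodies, whereas nuclei at 0.01% still exclude them and accumulate cargo.

Verify that barrier after your full incubation. With no detergent during staining, nuclear PARP should stain only in a 0.25% control, and unfixed nuclei should exclude a cargo-sized dextran. When both checks pass and cytoplasmic signal falls while N holds, measure your ratios with 0.01% Triton.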